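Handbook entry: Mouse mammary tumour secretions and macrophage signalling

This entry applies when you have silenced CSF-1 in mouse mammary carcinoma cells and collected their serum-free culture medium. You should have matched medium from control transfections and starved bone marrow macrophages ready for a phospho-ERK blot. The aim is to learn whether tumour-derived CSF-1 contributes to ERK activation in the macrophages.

1. Verify depletion by ELISA for several independent siRNAs, because the macrophages encounter only what was secreted.
2. Apply control medium undiluted and at 1:5, 1:20, 1:50 and 1:100, continuing until the signal weakens. This step matters most. At full strength, residual CSF-1 and other ligands may saturate ERK and conceal the knockdown.
3. Set the working dilution just beneath the plateau and well clear of baseline, where lost ligand becomes visible. Decide before replicating, to avoid selecting a flattering result. Do not borrow another cell pairing's value, and leave already submaximal medium undiluted.
4. Dilute control and knockdown media identically in warm serum-free medium and replace the starvation medium entirely, so that doses match.
5. Lyse early, starting at 5 minutes, since activation can fade.
6. Restore CSF-1 to the diluted control level, and compare antibody neutralisation and receptor inhibition, to check specificity. Other ERK activators will probably leave some signal.
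7. Record the dilution and any undiluted result, because the conclusion holds only for the dose tested.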